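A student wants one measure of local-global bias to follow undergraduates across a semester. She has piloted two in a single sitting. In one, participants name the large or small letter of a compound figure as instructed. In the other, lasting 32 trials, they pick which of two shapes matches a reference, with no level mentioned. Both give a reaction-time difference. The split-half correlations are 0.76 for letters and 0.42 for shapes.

**Which score will probably repeat better?**

The shape score will. Undirected matching can retest near 0.7, whereas instructed letter naming reaches only 0.3-0.4. Evidence for matching speed is limited, so she should confirm this with a second sitting.

**Why does 0.76 mislead?**

Retest correlation is roughly within-session reliability multiplied by the stability of the underlying bias. Instructed bias has low stability, probably because passing states affect both halves of a sitting.

**Does 0.42 cap the shape score's retest?**

No. With so few trials, even its corrected value, 0.59, is too uncertain to set a ceiling.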